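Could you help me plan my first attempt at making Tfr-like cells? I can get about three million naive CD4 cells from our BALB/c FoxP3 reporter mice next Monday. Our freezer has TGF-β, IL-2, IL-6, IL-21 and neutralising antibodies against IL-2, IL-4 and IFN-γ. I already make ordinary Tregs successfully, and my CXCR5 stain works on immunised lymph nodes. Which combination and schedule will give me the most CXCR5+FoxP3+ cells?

Restrict your additions to TGF-β, anti-IFN-γ and anti-IL-4, and put all three in as activation begins. TGF-β brings up CXCR5 as well as FoxP3, and the cultures make enough IL-2 to support one without excluding the other.

The rest of your freezer would work against you. The IL-2 used in ordinary Treg recipes represses CXCR5. Anti-IL-2 shifts cells towards CXCR5 without FoxP3. IL-6 and IL-21 can give a brief wave of double-positives, but almost no FoxP3 survives to harvest, and making Tregs first does not solve this. Their usefulness with TGF-β applies to Tregs sorted from immunised animals, which keep their FoxP3.

Before Monday, coat a flat-bottom 96-well plate with 2 µg/mL anti-CD3 and 2 µg/mL anti-CD28. On Monday evening, give each well 4×10⁴ cells in 200 µL complete RPMI. Try 5 ng/mL TGF-β and 10 µg/mL of each blocker, treating these as starting doses to titrate. Do not postpone TGF-β until Tuesday, or you will lose nearly all the CXCR5. Use extra wells for your remaining cells, as a higher density probably changes IL-2 levels.

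Reserve three gating controls: one lacking TGF-β, one supplemented with IL-2, and one given IL-6 plus IL-21.

Do not replate. On Wednesday morning most cells will have FoxP3 alone, which is normal. Sort on Friday morning, day 3.5, and plan on roughly 40% or more being double-positive. Only one laboratory's cultures underlie that figure, so treat this week as your pilot. If FoxP3-only cells still dominate, check for excess IL-2 or late TGF-β. If CXCR5-only cells dominate, suspect insufficient IL-2.

Finally, stain a sorted sample intracellularly for FoxP3, because the reporter can outlive it. The cells should be Bcl6-high, PD-1-high, CD25-low, GITR-positive and c-Maf-positive. Add some to a Tfh and B-cell coculture to check that they reduce switching to IgG1.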